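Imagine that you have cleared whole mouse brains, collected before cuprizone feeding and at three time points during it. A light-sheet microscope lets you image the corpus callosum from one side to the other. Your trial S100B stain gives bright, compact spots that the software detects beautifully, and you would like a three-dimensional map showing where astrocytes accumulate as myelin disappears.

Astrocytes within a single tract do not all express the same proteins. At the demyelinating midline, almost every GFAP-positive cell contains S100B. Move sideways and a third or so may lack it, and the gap exists in healthy mice too. Your map could therefore show a central peak that merely reflects where the stain works. Imaging the entire volume cannot reveal an unlabeled cell.

The evidence for those proportions is narrow, so check before committing your brains. Cut ordinary sections from companion mice at every time point, and label GFAP, S100B, SOX10 and nuclei. Discard SOX10-positive cells, which are oligodendroglia. Now divide the S100B-positive count by the count positive for either astrocyte marker. That is its coverage, at best. Repeat for GFAP, keeping medial and lateral fields apart.

Choose the label whose coverage holds up across every place and time you will compare. Laterally, during demyelination, expect GFAP to do better. Yes, it is harder to segment, and you will have to score a shell around each nucleus and verify that against blinded manual counts. But settle which cells you can see first.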